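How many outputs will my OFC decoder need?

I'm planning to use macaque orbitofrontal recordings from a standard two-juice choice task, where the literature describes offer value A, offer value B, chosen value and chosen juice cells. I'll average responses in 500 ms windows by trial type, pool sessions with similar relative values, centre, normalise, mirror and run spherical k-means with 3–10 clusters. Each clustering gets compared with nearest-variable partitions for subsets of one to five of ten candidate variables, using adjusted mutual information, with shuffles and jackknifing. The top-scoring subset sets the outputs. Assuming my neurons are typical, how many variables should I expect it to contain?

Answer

Four named cell types would give four variables if your score rewarded recovering every type. It actually rewards agreement between two partitions, so what matters is how well separated those types are after preprocessing.

Mirroring is the first thing to consider. Each variable becomes two opposite directions, so four variables need about eight clusters and two need about four. Your range accommodates both, so it doesn't force the result. Pooling sessions blurs the directions somewhat, but matching relative values should keep that modest.

The geometry of the offers matters much more. In a standard task, trial types run from mostly A to mostly B. Offer value A falls along that sequence, offer value B rises, and chosen juice steps from one to the other. Once you centre, normalise and mirror, those three point along fairly similar axes. Chosen value is roughly V-shaped, high at both ends, and supplies a distinctly different axis. Noisy responses from 500 ms windows should therefore form two broad families, with the finer divisions lying inside one of them.

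Could the adjustment in mutual information rescue those divisions? It removes chance agreement, but gives no bonus for completeness. A coarse boundary through sparse territory is easy for both methods to reproduce. Boundaries between overlapping, correlated groups are harder, and k-means may spend its extra clusters splitting the large chosen value group instead. Adding real variables can thus lower the score. Shuffles and jackknifing won't correct that, because a coarse solution can be both significant and stable.

I'd expect two variables, probably chosen value plus one representing the A-versus-B axis, at around four clusters. I'm only moderately confident, since offers that vary the two quantities more independently could let three or four win. A peak at two would be entirely compatible with four real cell types, so don't let it fix your architecture. Keep the four outputs if you need those quantities, and judge each by its decoding on held-out trials.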